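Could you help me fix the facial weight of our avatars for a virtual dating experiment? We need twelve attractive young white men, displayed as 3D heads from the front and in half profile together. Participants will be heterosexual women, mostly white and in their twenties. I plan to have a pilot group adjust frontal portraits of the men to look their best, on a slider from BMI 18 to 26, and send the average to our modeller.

Your pilot uses photographs, but your participants will see 3D heads. Women set such heads about 1.4 BMI units heavier than matching frontal portraits, so the pilot average could make your avatars too thin.

Build adjustable draft heads, and have each pilot rater set both versions of every man in randomized blocks. Average the 3D-minus-photograph differences to get your own offset. If the modeller needs a provisional figure, try the portrait average plus 1.4. Commission the finished avatars from the settings made on the heads themselves.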